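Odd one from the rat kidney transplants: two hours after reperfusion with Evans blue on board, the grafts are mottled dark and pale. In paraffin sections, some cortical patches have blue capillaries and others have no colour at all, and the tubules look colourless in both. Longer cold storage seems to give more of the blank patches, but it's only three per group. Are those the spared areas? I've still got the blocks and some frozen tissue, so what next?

The blank patches are more likely areas of no-reflow than spared tissue. Blue capillaries show that dye arrived, whereas blank ones may never have been perfused. An increase with cold storage fits, although three per group is only suggestive. Uneven washout during processing is the main alternative. Colourless tubules don't exclude leakage, because leaked dye can be invisible by brightfield in thin sections, even from a dark blue kidney.

1. Cut 8 to 10 µm cryosections, air-dry them in the dark and image unwashed with a Cy5 or Texas Red filter, alongside dye-free kidney. Patches with dark glomeruli and capillaries support no-reflow, while uniformly filled vessels point to a processing artefact.

2. Stain adjacent paraffin sections with H&E, PAS and MSB. Look for packed red cells, fibrin and tubular injury in the blank patches, remembering that necrosis may be subtle at two hours.

3. Immunostain another section for albumin to map leakage in both kinds of patch, alongside normal kidney. Score tubular lumens and diffusely stained cytoplasm, ignoring vessel contents and small reabsorption droplets. Quench endogenous peroxidase and include a no-primary graft section, since trapped red cells react with DAB.

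4. Measure the percentage of cortex without blue vessels blind, at several levels, with one value per graft.

5. In the next transplants, inject fluorescent tomato lectin intravenously about five minutes before collection to mark perfused vessels. Include a minimal-storage graft, and record blood pressure and anastomosis time.

Check any gross photographs too. Sharply defined wedges suggest an obstructed arterial branch, so review your flush and anastomosis, whereas scattered mottling favours microvascular failure.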